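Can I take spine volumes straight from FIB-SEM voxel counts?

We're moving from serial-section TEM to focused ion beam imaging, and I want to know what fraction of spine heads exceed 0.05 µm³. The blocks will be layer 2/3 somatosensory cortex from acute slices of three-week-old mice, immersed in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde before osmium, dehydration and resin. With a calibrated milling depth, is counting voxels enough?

Counting gives you the volume in the block, and that depends on preparation whichever microscope you use. With your tissue and recipe, heads end up about 20% narrower than after high-pressure freezing. That could mean little more than half the volume, putting many heads on the other side of your cutoff.

Calculate your fraction twice, once from raw volumes and once after multiplying them by 1.81. That factor is 1.22 cubed, so it assumes equal scaling along every axis. Don't enlarge the voxels themselves, because you would also stretch the postsynaptic densities, whose lengths don't detectably differ.

If your claim survives both calculations, publish the raw values. If it flips, get a factor from your own material, since labs don't all find the same difference. Fix half the tissue from several mice, high-pressure freeze the rest, and compare head areas blind within each mouse. This tests whether preparation matters, though it can't distinguish shrinkage in one half from swelling in the other.

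If you have no access to a freezer, put both fractions in the paper.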